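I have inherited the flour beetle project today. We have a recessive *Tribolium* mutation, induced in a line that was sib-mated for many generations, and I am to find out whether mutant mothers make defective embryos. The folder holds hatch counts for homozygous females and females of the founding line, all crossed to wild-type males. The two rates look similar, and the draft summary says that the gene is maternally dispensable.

Similar rates could conceal different failures. If the founding line is subfertile, matching it says little about health. I need heterozygous sisters too, although using them alone could overstate the effect by covering recessive background defects.

I'll cross all three groups to the same male stock, score 300 to 400 eggs each, and compare the controls first. If they differ substantially, I need to see when development stops. That means DAPI staining short collections at two ages, at least 150 eggs per cross. Fly timings won't transfer, so I'll pilot those.

I'll model nuclear cycle on maternal genotype and collection time by ordinal logistic regression, with Holm correction of the three pairwise tests. The controls should reveal where background arrests occur. Then I'll drop embryos stalled there from all groups and refit, reporting both versions and each fraction dropped.

If the controls converge and the mutant differs from both, the summary needs rewriting. If it still resembles the founders, background suffices, though a mutation acting at that same stage would take outcrossing or rescue to detect. I don't yet know whether these beetles have any background defect.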